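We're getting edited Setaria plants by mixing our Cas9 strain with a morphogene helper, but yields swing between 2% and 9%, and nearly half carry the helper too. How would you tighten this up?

I'd start by lowering the helper's share of the mix, since it only needs to express transiently. Compare your current ratio with 9:1 and 19:1 Cas9 to helper, holding total OD600 constant. Split each explant batch across all treatments, with about 100 explants each, and repeat three times. Score independent, edited, helper-free plants per 100 explants, because total yield may fall as that number rises.

The swings most likely come from the tissue. Stick to one seed lot and callus age, or one embryo size, and use only compact embryogenic material. Next, standardise the bacteria: grow each strain separately from glycerol stocks, mix just before infection, and co-cultivate for three days at about 22°C with 200 µM acetosyringone. If treatments rise and fall together between batches, look at tissue or handling. With only 100 explants per run, though, much of that range could be sampling noise.

Select only for the Cas9 construct, and check a few helper positives with a vir gene PCR, since lingering Agrobacterium can inflate the count. If carryover stays high, use a helper with a fluorescent marker so you can discard those calli early, or one with inducible Cre excision.

Keep fertile helper-positive plants with good edits. Selfing gives about a quarter helper-free progeny for a single insertion, which in Setaria may be quicker than further optimisation.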